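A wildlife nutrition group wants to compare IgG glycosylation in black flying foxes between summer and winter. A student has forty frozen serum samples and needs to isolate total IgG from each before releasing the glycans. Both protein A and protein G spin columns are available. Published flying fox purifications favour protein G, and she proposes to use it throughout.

**1. What would a hasty switch to protein A get wrong?**

It would apply the behaviour of one subclass to a whole mixture. Recombinant black flying fox IgG1 can be purified on protein A, but that says little about the remaining IgG in an animal. Poorly captured antibodies would be underrepresented in the glycan profile.

**2. When can published serum preferences mislead, and does that apply here?**

They can mislead when the target is a recombinant antibody, whose single subclass may bind differently from the mixture. One then chooses by that subclass and its Fc contact residues. This student wants total IgG from serum, the same material that the published preference describes. Her choice of protein G is the better-supported one.

**3. How should she proceed?**

She should clarify each sample, dilute it in neutral binding buffer and load protein G below capacity. After washing, she should elute at about pH 2.7, neutralise promptly and exchange the buffer. She should treat both seasons identically and check for heavy and light chains near 50 and 25 kDa on a reducing gel.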